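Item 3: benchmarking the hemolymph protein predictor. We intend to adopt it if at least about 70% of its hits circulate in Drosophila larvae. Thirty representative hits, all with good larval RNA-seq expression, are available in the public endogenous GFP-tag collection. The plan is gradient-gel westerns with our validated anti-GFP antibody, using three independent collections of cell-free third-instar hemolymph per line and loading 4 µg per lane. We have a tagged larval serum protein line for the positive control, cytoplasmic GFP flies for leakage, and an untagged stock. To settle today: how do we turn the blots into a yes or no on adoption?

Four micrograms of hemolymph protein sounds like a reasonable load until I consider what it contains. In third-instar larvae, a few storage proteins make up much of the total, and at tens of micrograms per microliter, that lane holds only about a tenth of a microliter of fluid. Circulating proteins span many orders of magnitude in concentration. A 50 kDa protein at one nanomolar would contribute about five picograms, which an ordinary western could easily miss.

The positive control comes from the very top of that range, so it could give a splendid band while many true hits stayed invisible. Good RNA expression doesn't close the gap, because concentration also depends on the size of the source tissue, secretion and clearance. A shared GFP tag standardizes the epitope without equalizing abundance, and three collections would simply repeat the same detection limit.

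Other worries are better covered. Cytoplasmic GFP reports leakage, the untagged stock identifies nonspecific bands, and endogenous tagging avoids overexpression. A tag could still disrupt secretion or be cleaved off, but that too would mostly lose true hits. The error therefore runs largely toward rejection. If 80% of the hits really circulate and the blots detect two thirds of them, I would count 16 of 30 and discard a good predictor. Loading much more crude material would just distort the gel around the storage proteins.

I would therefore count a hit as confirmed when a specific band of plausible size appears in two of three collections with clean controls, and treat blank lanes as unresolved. To get a verdict despite those blanks, I need to know how often this whole procedure misses a protein that really circulates. A GFP standard would give me a detection limit but say nothing about lost tags or blocked secretion. Established hemolymph proteins from the same tagged collection face all of these hazards. I would run about ten beside the candidates, spread across abundance, size and processing, score them by the same rule, and keep the undetected ones in the denominator.

Their detection rate sets the scale. Should six of ten appear, a perfect predictor would be expected to yield about 18 of 30, and a 70% predictor about 13. Ten controls make that a rough correction, so its uncertainty has to be carried along with that of the candidates.

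The rule to settle today is to divide the candidates' detection rate by the panel's. We adopt if 21 are confirmed outright or the ratio convincingly reaches 70%, and decline only if its whole confidence interval lies below that. Anything between leaves the predictor unproven.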